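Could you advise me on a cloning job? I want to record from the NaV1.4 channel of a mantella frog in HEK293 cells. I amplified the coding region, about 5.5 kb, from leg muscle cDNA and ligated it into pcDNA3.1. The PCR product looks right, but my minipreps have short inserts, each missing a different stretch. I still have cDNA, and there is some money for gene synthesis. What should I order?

Most people would first order the gene with the supplier's human codon optimization. That can leave you with the same deletions and a second synthesis bill. Optimizers aim for expression and may keep or create repeats or cryptic bacterial promoters, so cells that lose part of the insert could still outgrow the rest. What has worked for poison frog NaV1.4 is making the DNA as different as possible from the original while preserving the protein. I would order that.

1. Sequence your PCR product directly, so that your reference has never passed through bacteria.
2. At every position, pick the synonymous codon that differs most from the frog's. If another version has also failed by then, settle ties by moving away from it.
3. Edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
4. Score each candidate as identity = bases matching the native gene ÷ coding length. Take the lowest practical score, since no safe cutoff is known, and confirm that the translation is unchanged.
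5. Tell the supplier to switch off automatic optimization, which would overwrite your choices.
6. Regrow the delivered plasmid to confirm that it stays intact. Digest and fully sequence every preparation you intend to transfect.
7. Record alongside mock-transfected cells. A stable frog construct may give only a sixth to a third of the current density of human NaV1.4, so small currents alone do not mean it has rearranged.

If a conventionally optimized copy is already available, screen extra colonies at 30 °C in a strain for unstable DNA while you design. This is cheap, but abandon it if independent clones keep rearranging.

The evidence comes from two related genes in one vector, and the mechanism is unproven. Your regrowth check will tell you whether it has worked for this frog.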